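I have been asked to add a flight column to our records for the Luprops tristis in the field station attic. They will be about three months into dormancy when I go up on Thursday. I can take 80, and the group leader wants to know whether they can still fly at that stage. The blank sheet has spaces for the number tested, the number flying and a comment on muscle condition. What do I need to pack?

My first thought is that I need only my hands, for tossing. But fully dormant beetles of this species don't fly when tossed, and I would be recording a zero for animals that can fly. They ignore light and food as well. What sends them off en masse is a wet tile, so I need an earthen tile, a plastic tray, water and a timer.

I'll keep the tile clear of the tray walls and fill until it is half covered, leaving an island. With no established wait to copy, I'll use one batch to time takeoffs and set a cutoff well beyond the slowest. Then I'll run random batches of 20, entering fliers and totals. Those that stay go down as "no flight shown".

I suspect they leave to get away from the wet, but extra time to rouse could explain it too, so I won't record a cause. If all stay put, I'll check the setup on active beetles. I will write "degenerated" in the muscle space only if a dissection shows it.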